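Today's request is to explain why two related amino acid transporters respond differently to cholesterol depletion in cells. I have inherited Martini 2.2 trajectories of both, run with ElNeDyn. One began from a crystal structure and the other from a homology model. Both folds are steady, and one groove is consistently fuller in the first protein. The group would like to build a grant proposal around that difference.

The proposal depends on this contrast belonging to the proteins. A single aromatic turning outward in one model could produce it too, and the springs would keep both backbones looking perfect.

So I will start by mapping both atomistic structures to beads and following each bulky groove residue's distance from tip to core. For any that settle into the lipid, I will compare occupancy between native and flipped frames.

I also need grounds for calling a flip artificial. The homology model is weak support, so I want related experimental structures and atomistic runs that keep the residue inward. If it moves atomistically, it stays free.

Where an artificial flip changes binding, or leaves too little native sampling, I will restart inward with a harmonic distance restraint lasting through production. I will centre it on the reference, begin with a stiffness of RT over the atomistic variance, and tune for geometry only. Equivalent residues get consistent treatment in both proteins.

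After rechecking orientations and distant sites, I will show the group both versions. The contrast goes into the proposal only if it survives.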